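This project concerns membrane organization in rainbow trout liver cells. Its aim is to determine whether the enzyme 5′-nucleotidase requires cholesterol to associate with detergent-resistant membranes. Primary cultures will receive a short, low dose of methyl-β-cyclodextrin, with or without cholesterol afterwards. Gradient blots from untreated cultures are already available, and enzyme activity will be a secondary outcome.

**Rationale.** Interpretation will rest chiefly on which lipids the treatment removes. Proteins can leave resistant membranes under mild conditions that lower the proportions of phosphatidylcholine and sphingolipids without measurably lowering total cholesterol. Loading cholesterol can nevertheless reverse the shift, perhaps by compensation. A rescue accompanied only by cholesterol values would therefore be ambiguous.

**Samples.** At least three independent cell preparations will each supply vehicle, treated, add-back and time-matched recovery cultures, with parallel dishes for lipids and gradients. Washed cells will be homogenized without detergent and cleared of nuclei. Membranes will be collected at 100,000 × g for one hour.

**Measurements.** We will determine protein and cholesterol, and blot total enzyme and flotillin to separate redistribution from loss. Phosphatidylcholine and sphingolipids will be quantified in all four groups by mass spectrometry after extraction with chloroform and methanol.

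**Calculations.** Fractional loss will equal 1 − treated/vehicle, using lipid per milligram of protein, since a decline in one class raises the percentages of the rest. Gradients will proceed at the planned dose even if cholesterol is flat. Flotation of the enzyme and flotillin will be scored as buoyant signal divided by signal in all fractions.

**Decision rules.** Cholesterol loss will count as a supported cause if it is the only lipid decline and add-back normalizes both cholesterol and flotation. Should another class decline, or its measurement fail, we will describe a cyclodextrin-sensitive effect reversed by cholesterol loading. Excess cholesterol or persistently low levels of other lipids after add-back will be flagged as possible compensation. A firm claim will require the same shift when cholesterol is lowered by inhibiting synthesis.

**Limits.** Evidence for cholesterol-sparing extraction is thin and inconsistent across laboratories, so anyone following this plan must test for it in their own preparations. Bulk values may conceal depletion at the cell surface. Changes in activity will not be attributed to displacement on these data alone.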